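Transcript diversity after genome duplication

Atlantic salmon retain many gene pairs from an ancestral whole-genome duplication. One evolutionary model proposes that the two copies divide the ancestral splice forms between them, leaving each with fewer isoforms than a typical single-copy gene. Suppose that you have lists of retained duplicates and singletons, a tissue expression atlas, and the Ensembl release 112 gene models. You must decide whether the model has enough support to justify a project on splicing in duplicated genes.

The decision rests on a difference in isoform counts, so first establish whether the annotation can show one. Automated annotations may keep only a limited number of transcripts per gene. A group's mean then falls short by p × e, where p is the fraction at the limit and e is the average number omitted from those genes. The richer group usually loses more, and a sound hypothesis can look unpromising.

1. Tabulate distinct transcripts per gene for the entire annotation, before any filtering.

2. Look for a sudden stop at a low or round value, particularly with a pile-up. This salmon release stops at ten, although a technical cause is unconfirmed. Where available, use long reads or an independent annotation to see whether those genes have more. A tail that fades into scattered high values needs no exclusions.

3. Finish the histogram at the ceiling and label that bin "10 or more".

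4. Give the proportions of duplicates and singletons in that bin. These supply p, but e remains unknown.

5. Remove ceiling genes from duplicates, singletons and any background before taking means. Retain them in the expression analyses. The means now apply only below the ceiling. Exclusion lowers them further and is not a demonstrated correction for bias.

6. Apply the same eligibility filters throughout. If you narrow the question to genes with differential transcript usage between tissues, the background must pass that analysis's filters, including having at least two isoforms.

7. Perform a permutation Wilcoxon test, shuffling group labels among genes of similar expression. Do this with ceiling genes omitted, and again with them sharing the highest rank.

If the two runs lead to different conclusions, the case for the project depends on genes with uncertain counts, and the proposal should say so. Even agreement concerns annotated transcripts and does not establish how many the fish produces.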